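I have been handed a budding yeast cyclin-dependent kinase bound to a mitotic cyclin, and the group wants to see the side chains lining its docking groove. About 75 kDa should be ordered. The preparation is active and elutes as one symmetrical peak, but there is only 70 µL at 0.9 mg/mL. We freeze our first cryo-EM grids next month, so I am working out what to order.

I should add 200 µM of a lysine-rich cryo-EM additive peptide at the first freezing session. Relatives of this complex can lie almost entirely on one face, probably against the air–water interface, which smears the map. My tidy elution peak cannot predict that. Detergent would probably take more protein than I can spare, and tilting restores only some missing views.

I will order the established 21-residue additive resembling the cyclin B1 amino terminus, since lookalikes are untested. It goes into 0.4 mg/mL complex on ice, with one aliquot left untreated. Both go onto plasma-cleaned holey gold grids for a 1–2 second blot before plunging.

Before committing microscope time, I need at least 500 movies per condition, refined in 3D. I will compare angular distributions and directional resolution, advancing only a grid with broad coverage and unstreaked density. The evidence is thin and may not extend to yeast, so that control matters. If anything appears in the docking groove, I must consider that it could be the additive.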